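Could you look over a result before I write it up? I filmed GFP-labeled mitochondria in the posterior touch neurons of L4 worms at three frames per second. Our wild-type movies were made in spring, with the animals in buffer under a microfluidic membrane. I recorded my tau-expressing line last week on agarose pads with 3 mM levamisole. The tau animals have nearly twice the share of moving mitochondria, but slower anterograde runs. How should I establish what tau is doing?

Check the immobilization first. In these neurons, 3 mM levamisole can roughly double the moving fraction while lowering anterograde speed by about a quarter, which could account for your entire phenotype.

Reimage both strains at L4 in the device, drug-free and at equal pressure. Keep the axonal region and movie length fixed, and score movement as at least 0.6 μm over five frames. For each animal, divide moving mitochondria by total mitochondria, and report speed separately for each direction. This is your test of tau.

Evidence for the drug effect is limited, so calibrate it yourself. Record about 15 wild-type animals in each of three conditions: device alone, levamisole on agarose, and levamisole in the device. Compare their fractions by analysis of variance with corrected pairwise tests. If the combined condition resembles the pads, the drug explains the shift. If it resembles the device alone, suspect the mounting.

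Should you have to use levamisole, give both strains the same dose and exposure, and never pool those movies with the spring recordings.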